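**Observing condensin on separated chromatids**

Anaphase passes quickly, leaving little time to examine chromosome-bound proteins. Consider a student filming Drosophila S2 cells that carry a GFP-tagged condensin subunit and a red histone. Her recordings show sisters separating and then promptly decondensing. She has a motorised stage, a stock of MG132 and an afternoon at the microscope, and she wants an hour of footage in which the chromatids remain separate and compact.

She must add the drug well before she sees anaphase. MG132 has to take effect after enough securin has been destroyed to permit separation, while some cyclin B survives. Addition at onset achieves this in human U2OS and RPE1 cells. In S2 cells it comes roughly 30–60 minutes too late, possibly because uptake is slow. Nobody can predict onset that far ahead, so selection follows treatment.

1. Store the positions of many untreated metaphase cells, with no preference for those nearest separation.
2. Take one baseline round, add MG132 to 20 µM and start a clock. Do not wash it out.
3. Image all positions about every five minutes for at least an hour. Early divisions will finish normally, and some cells will never leave metaphase.
4. Continue with cells that began anaphase at about 30–60 minutes, allowing at least two hours from dosing.
5. Confirm that their chromatids stay condensed without forming nuclei.

The window is provisional and should be checked in the first session. Because Cdk1 stays active, condensin behaviour must also be compared with untreated anaphases.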